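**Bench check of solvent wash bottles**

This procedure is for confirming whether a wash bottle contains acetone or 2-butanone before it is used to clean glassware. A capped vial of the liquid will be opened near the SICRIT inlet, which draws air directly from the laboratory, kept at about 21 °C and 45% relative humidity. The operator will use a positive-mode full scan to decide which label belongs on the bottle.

1. Use the inlet as it stands. Small ketones mostly fragment when the gas is extremely dry, but this room's air supplies ample water for soft ionisation.
2. Scan the room air first, because background solvent vapour could be mistaken for your sample.
3. Present the vial briefly and from a distance, since concentrated vapour encourages proton-bound dimers and carryover.
4. Read the main new peak as intact MH⁺, as usual, allowing for accompanying hydrates. Label the bottle acetone if it is at m/z 59, or 2-butanone if it is at m/z 73.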